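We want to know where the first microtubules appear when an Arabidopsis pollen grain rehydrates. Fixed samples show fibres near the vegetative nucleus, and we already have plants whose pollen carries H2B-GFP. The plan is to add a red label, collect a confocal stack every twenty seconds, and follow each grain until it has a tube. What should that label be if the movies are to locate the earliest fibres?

Begin with what a pixel records. Let U be the signal from unbound reporter and B the extra signal from reporter on a microtubule. A filament pixel reads U + B and its neighbour reads U, so contrast is B/U. A real microtubule is therefore invisible when little reporter sits on it relative to the surroundings.

Tagged tubulin contributes to B only by entering the polymer. In Arabidopsis grains its contrast is poor, even for pollen isoforms expressed from their own promoters in the corresponding mutants. Weak incorporation would lower B and a large soluble pool would raise U, but neither explanation is established. Raising both terms together leaves the ratio unchanged, so extra expression is unlikely to help. EB1 fusions also give no useful pattern here.

A reporter that binds along existing microtubules needs no incorporation. The MAP4 microtubule-binding domain (MBD) gives contrast in grains and tubes, although too much can bundle them. The procedure follows from these constraints.

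1. Verify the domain's source, which has been described as Arabidopsis although conventional MAP4 is mammalian.
2. Build LAT52::mCherry-MBD, with mCherry at the N-terminus, in pCAMBIA1300 and transform wild type.
3. Select moderate expression with filaments at both stages, make the line homozygous, and combine it with H2B-GFP.
4. Compare grains and tubes with anti-β-tubulin staining of wild type, rejecting excess bundles.
5. Confirm normal germination, tube growth and fertility, and loss of filaments after about 15 minutes in 1.5 μM oryzalin.
6. Begin recording dry grains in a humid dish, then add germination medium with 0.5% agarose. Expect diffuse signal initially and faint fibres around the vegetative nucleus and sperm cells within about two minutes.

Finally, B depends on where MBD prefers to bind, so some microtubules may be under-represented. Labs have had mixed results, so check the earliest pattern against your own fixed samples.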